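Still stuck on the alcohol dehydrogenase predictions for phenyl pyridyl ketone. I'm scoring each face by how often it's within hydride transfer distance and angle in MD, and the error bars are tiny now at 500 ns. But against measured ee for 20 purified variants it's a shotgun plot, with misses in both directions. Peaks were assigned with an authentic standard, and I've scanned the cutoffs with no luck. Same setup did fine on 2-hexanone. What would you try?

My best bet is that pose counting is missing a difference in barriers. With 2-hexanone, fit largely picks the face. Phenyl and pyridyl are nearly the same size and sit on the reacting carbon, so selectivity can hinge on ring twist, electrostatics and clashes that develop only at the transition state. Longer MD or new cutoffs won't capture those.

I'd work in this order:

1. Calculate both hydride transfer transition states for the parent and four variants spanning your ee range, ideally including both preferences. Use a dispersion-corrected DFT cluster of roughly 300 atoms with fixed boundary atoms, covering the substrate, nicotinamide, catalytic residues, pocket lining and any zinc with its ligands. Include both ring orientations for 2- or 3-pyridyl.
2. Compare the energy gaps against RT ln(enantiomer ratio). Success isn't assured for your enzyme, so extend to the other 16 only if the signs are right and the ranking improves.
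3. Meanwhile, count face flips in your existing runs, since a trapped ketone also gives tiny error bars. If flips are rare, or the starting face determines the answer, use umbrella sampling to get the populations.
4. If the clusters miss, check the force field's ring torsions against DFT scans and refit if needed. Look for pyridyl nitrogen contacts with water, side chains or any catalytic zinc. Then combine the pose free energies with QM/MM barriers from five to ten snapshots per face.

Expect trends at best, since 1 kcal/mol separates racemic from about 70% ee. If that fails, fit your 20 measurements to two or three pocket descriptors, checked by leave-one-out validation.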